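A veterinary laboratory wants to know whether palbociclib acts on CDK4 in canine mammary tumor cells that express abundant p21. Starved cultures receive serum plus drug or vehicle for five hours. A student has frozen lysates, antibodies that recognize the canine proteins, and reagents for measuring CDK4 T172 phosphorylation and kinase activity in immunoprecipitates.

**How do the signals arise?** Each antibody selects complexes, and washing should remove palbociclib before activity is measured. Cyclin D1 antibodies recover CDK4 with or without p21.

**Will cyclin D1 and p21 precipitates agree?** Do not assume so. Treatment apparently leaves active kinase p21-free, so phosphorylation and activity can drop in p21 precipitates yet persist in cyclin D1 precipitates.

**What should the student do?** Run both from each lysate, and establish inhibition from lysate phospho-pRb/total pRb. The pattern comes from one human line, so this pairing also tests it in canine cells.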